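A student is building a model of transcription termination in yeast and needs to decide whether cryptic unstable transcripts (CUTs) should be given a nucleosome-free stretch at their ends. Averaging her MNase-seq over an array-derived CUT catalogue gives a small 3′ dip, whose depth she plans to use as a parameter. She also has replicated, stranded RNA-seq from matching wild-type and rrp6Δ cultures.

1. How does such a curve arise?

It pools everything once labelled a CUT. Any stable transcripts included bring their 3′ depletion along, so a minority can create the dip.

2. What should precede fitting?

She should retest each entry, requiring normalised (rrp6Δ + 1)/(wild type + 1) to stay near two or above, then plot confirmed and unconfirmed entries separately.

3. Which curve sets the parameter?

The confirmed curve does. If the dip lies mainly in unconfirmed entries, the pooled value would model a feature that CUTs have not been shown to possess.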